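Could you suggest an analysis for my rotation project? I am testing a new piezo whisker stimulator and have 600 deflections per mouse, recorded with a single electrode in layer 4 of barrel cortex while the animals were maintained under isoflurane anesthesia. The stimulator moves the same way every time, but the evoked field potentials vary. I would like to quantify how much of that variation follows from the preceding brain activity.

The standard approach uses voltage level and the ratio of 1–5 Hz to 1–50 Hz power, and its weakness is that the numerator overlooks faster differences between quiet and active waking. In awake mice, that calls for searching upper limits out to 40 Hz or more. Yours were anesthetized, which is the condition the slow band was designed for, so use it as it stands.

Keep 30% of the deflections for evaluation. Subtract onset voltage from the first 25 ms of each response, and derive two principal components from the training set. Obtain the power ratio from the two seconds leading up to each stimulus. For level, average the last 10 ms and subtract the average between 1000 and 200 ms before the stimulus. Avoid filtering that smears the response backward in time.

Regress the component weights on those two predictors and reconstruct the evaluation waveforms. Divide summed squared error by summed squared deviation from the mean response, then subtract from one. Verify that shuffled trials predict nothing, and state the band beside your result.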